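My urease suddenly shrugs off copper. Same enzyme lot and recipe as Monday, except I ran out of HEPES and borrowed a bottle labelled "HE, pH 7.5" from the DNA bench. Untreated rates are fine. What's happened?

"HE" on a DNA bench almost certainly means HEPES plus EDTA, by analogy with TE. EDTA binds copper very tightly, so even the usual 0.1 to 1 mM would mop up a micromolar dose before it reached the enzyme. Your untreated rates are fine because urease's nickel is buried and isn't readily removed by EDTA at this pH.

Ask the bottle's owner for the recipe, then confirm it at the bench:

1. Get some plain HEPES, matching Monday's concentration and pH. Don't substitute Tris, which binds copper, or phosphate, which can precipitate it and also inhibits urease.
2. Assay with and without your usual copper dose in plain HEPES, in the borrowed buffer, and in plain HEPES with 1 mM EDTA. Add the copper to the buffer before the enzyme, and keep Monday's preincubation time.
3. If inhibition returns only in plain HEPES, you have your answer. Remake any enzyme, urea or copper dilutions prepared in HE, since even a little carryover can bind all your copper.

If there's no HEPES to be had, MOPS at pH 7.5 is a good substitute because it barely binds copper, though you should rerun Monday's reference condition in it. Should copper fail in clean buffer too, make a fresh dilution from the stock in water, and check that no DTT, mercaptoethanol or extra BSA has crept in.

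Don't try to rescue the borrowed buffer by adding more copper, as the free concentration would be poorly defined. Keep today's untreated rates as a record if you like, but repeat all the copper measurements.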